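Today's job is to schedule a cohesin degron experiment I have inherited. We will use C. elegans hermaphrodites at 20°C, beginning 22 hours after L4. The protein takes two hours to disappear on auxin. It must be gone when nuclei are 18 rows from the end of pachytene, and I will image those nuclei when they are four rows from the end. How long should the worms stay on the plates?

An hour per row suggests 14 hours plus the lag, but nuclei slow as pachytene advances, so that would deplete them too late. I need each region's own speed. Rows 18 to 12 take 6 ÷ 0.79 rows per hour, or 7.6 hours. Rows 12 to 4 take 8 ÷ 0.57, or 14 hours. With two hours for depletion, I get about 24. These speeds are approximate, so I'll track a photoconverted H2B-Dendra2 band through each region on auxin, or else also dissect at 21 and 27 hours.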